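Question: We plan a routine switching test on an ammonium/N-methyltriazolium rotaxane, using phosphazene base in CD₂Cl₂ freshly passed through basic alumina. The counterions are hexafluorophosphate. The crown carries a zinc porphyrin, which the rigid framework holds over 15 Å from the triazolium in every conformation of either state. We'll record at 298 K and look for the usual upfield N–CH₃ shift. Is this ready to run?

Best answer: Acid in the solvent could consume your base, but the alumina deals with that.

What made me pause was a criterion from plain shuttles being used on a decorated one. Such criteria assume that newcomers behave like the originals, and mislead when they don't. An antibiotic disc cutoff set for staphylococci generally can pass resistant isolates of one species, probably because its clear zones are naturally large.

To upset your criterion, the porphyrin must get close to the triazolium. On a flexible tether it probably does, shielding the methyl before deprotonation, and switching then gives a downfield shift of about 0.6 ppm.

Your framework forbids that contact in both states, and ring-current shielding is very small at 15 Å. The arriving crown should therefore dominate as usual. Run the test as written and expect an upfield shift.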